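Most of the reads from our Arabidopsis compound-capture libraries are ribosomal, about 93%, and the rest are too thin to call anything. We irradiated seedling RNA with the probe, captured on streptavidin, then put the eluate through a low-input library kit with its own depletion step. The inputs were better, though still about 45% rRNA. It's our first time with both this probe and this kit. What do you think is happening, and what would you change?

My best bet is that the kit's depletion is a poor match for plant rRNA, since 45% is high even for inputs. Capture then makes it worse. Map the existing reads separately to cytosolic, chloroplast and mitochondrial rRNA, and check these causes in order.

1. The depletion probes may miss plant sequences. Many kits target mammalian rRNA, and green seedlings are rich in chloroplast rRNA. If particular species or regions dominate the inputs, switch to plant-specific depletion covering both organelles.
2. The eluate may be below the kit's working range, or adducts and fragmentation may hinder depletion. High duplication suggests too little material. Deplete several micrograms of RNA first, then refold, irradiate and capture, and skip the kit's depletion.
3. The probe or beads may be capturing rRNA itself. Compare probe, no-UV and vehicle eluates by qPCR. Similar recovery in all three calls for fewer beads and harsher washes, while probe- and UV-dependent recovery calls for less probe and a competition test.

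I would pilot plant-specific depletion before labelling, checking 18S, 25S and chloroplast 16S and 23S against an mRNA, then sequence shallowly. Avoid rRNA-containing carrier, and use glycogen for precipitations. If depletion stays poor and you only need mRNAs, use poly(A) selection before labelling. Deeper sequencing will rescue the current libraries only if duplication among the non-ribosomal reads is low.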